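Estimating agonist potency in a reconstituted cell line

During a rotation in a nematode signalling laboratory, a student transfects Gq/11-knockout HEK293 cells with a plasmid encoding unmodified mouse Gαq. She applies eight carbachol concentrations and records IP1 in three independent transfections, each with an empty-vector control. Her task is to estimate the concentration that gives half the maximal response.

The standard analysis applies. Subtract unstimulated IP1 from each stimulated value, fit a sigmoid against log carbachol concentration for each transfection, and report the geometric mean EC50.

Joint addition of RIC-8A and M3 becomes relevant with nematode Gαq, which may be undetectable with only one of them. This student's plasmid encodes the mouse protein, for which the cells' own chaperones and receptors suffice, so no further plasmids are called for. Findings are not uniform between laboratories, and she should confirm that her curves rise above the vector controls and reach a plateau.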